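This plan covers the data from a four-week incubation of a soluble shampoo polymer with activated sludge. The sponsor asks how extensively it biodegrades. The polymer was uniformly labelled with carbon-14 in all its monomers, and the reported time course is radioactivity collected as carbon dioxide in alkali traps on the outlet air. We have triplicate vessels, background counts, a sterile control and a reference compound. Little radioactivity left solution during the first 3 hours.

The endpoint is labelled carbon dioxide collected outside the vessel, and carbon reaches those traps in that form only after being mineralized. We can therefore analyse the curve in the ordinary way.

Extra care is needed when a polymer's biodegradation is inferred from loss of dissolved organic carbon. Fragments may attach to sludge or glass well after an uneventful 3-hour check, and oxygen uptake should then be measured in the same bottles. In this design, any sorbed fragment stays behind and contributes nothing to the signal, so no additional oxygen run is planned.

For each vessel, we will subtract background counts, sum the trapped activity over time and calculate mineralization as 100 × cumulative trapped activity/applied activity. We will check that the reference degraded and that the sterile control released negligible activity. We will then report the mean curve, the day-28 value and the spread among vessels.

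The result will be described as mineralization under the test conditions. Complete breakdown would still give less than 100%, since cells retain some carbon as biomass.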